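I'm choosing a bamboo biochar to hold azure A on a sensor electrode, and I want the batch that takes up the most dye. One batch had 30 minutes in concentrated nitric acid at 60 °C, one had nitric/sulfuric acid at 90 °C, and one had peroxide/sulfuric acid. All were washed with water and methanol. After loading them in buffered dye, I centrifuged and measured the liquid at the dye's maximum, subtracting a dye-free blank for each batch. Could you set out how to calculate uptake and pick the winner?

Wait before picking a winner, because the two batches exposed to nitric acid could look best for the wrong reason. Water and methanol washes do not reliably stop strongly oxidized char from shedding brown fragments. These are thought to associate with dissolved dye, and the band can move some 35 nm to the red. A reading at the old maximum would then probably credit the char with dye that you actually poured away. Your blanks cannot capture this, as they hold no dye to be altered.

Whether azure A behaves this way with bamboo char is uncertain, since support for the effect is limited and the mechanism is unconfirmed. Let the spectra of all three batches decide.

First, repeat the loading without dye, keeping the buffer, pH, char dose and time the same. Centrifuge and save the liquid, noting any browning as a sign of leaching.

Second, record complete spectra of that liquid, the real loading supernatant and a dye-only control, in replicate. Subtract the first from the second. The decisive question is whether the corrected band has the control's peak position and shape within replicate variation. Simple removal should leave a smaller copy of the same band.

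Third, spike the saved solid-free liquid with known concentrations of azure A and compare the background-corrected spectra with standards in buffer. This extra control rests on reasoning from the proposed mechanism, but any mismatch shows that the liquid alone disturbs the measurement.

For batches with unchanged shape and response, percent uptake is 100 × (C0 − Cf)/C0, where C0 and Cf are the control and leftover dye concentrations. Rank only those batches.

For a batch with a shifted band, record the leaching and shift, and mark its uptake as not quantifiable by this assay. Measuring at the shifted peak is unsafe because the two forms of dye may absorb differently. If that batch still interests you, measure residual dye by chromatography validated with spike recovery. Otherwise, use a more gently oxidized char that passes.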